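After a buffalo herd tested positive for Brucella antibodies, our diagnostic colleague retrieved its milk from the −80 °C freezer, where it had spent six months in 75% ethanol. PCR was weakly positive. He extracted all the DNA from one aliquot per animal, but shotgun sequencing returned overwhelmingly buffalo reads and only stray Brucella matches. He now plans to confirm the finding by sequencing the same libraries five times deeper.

Extra depth leaves the target's tiny share unchanged. He should instead take spare aliquots through HostZERO, removing buffalo DNA before breaking the bacteria open. Despite the worry that ethanol makes bacteria vulnerable to the nuclease, Brucella can still be detected this way at a few dozen cells per mL. Support is narrow and some loss is possible, so he should compare depleted and undepleted portions, with unspiked controls and controls spiked before preservation. Success means more target reads per million, well above background. Any Pseudomonadaceae increase needs checking against sequenced kit blanks.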